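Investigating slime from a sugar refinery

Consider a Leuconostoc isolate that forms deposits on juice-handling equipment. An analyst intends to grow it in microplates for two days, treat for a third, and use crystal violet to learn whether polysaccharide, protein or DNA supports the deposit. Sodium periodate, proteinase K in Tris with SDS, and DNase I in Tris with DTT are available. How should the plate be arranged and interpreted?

A crystal violet reading combines the amount of material that withstands washing with that material's capacity to bind dye. A reagent may alter either, so a treatment intended to destroy a biofilm can make it stain more heavily.

This happens in Tetragenococcus halophilus grown for two days in 6% salt. A further day with periodate, or with proteinase K from an SDS-containing stock, raises the signal. DNase I from a DTT-containing stock lowers it and is the reagent to choose for that purpose in that system. The pattern is not established for Leuconostoc, so the refinery assay must allow for movement either way.

1. Grow all wells alike, placing each treatment and its control on one plate. Include cell-free blanks.
2. Make a complete buffer control for each reagent. The protease needs Tris with the same SDS concentration, the nuclease needs Tris with the same DTT concentration, and periodate needs the solution in which it was dissolved. This step matters most, because a shared Tris control cannot distinguish an enzyme from its additive.
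3. Add equal volumes of reagent or control solution, and incubate them for the same time.
4. Wash, stain, rinse and dissolve the bound dye identically throughout, then read absorbance.
5. Subtract the blanks. For each reagent, calculate the treated mean minus the mean of its own control, keeping the sign.
6. Describe a positive difference as increased staining. For proteinase K, it shows that the enzyme itself raises the signal, since SDS is present on both sides. It does not show that the deposit grew or that it lacks the targeted polymer.
7. Describe a negative difference as reduced staining. If the controls were still growing, it may represent slower build-up as well as removal.

List as contributors the polymers whose reagents lower staining against their matched controls, and strike none off because its wells became darker.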